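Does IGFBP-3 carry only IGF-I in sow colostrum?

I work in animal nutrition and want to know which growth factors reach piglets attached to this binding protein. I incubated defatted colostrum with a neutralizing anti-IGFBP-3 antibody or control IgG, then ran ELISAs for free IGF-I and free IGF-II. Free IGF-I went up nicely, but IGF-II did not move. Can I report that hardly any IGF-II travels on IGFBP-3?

Your IGF-II conclusion depends on the antibody pulling apart an existing complex, and you have no evidence that it does so for IGF-II. "Neutralizing" may only mean that it prevents one ligand from binding. Even ligands with overlapping sites can differ in whether they are released. Since the rise is roughly the bound pool times the fraction displaced, a large pool can stay invisible.

Check each IGF separately. Coat wells with porcine IGFBP-3, block, and load the IGF first, starting at 2 ng/ml for two hours. Holding that concentration constant, incubate for about six hours with no antibody, isotype IgG, or your antibody at doses spanning what you used in colostrum. Wash and detect retained IGF with a biotinylated antibody and streptavidin-HRP. With unsaturated, background-subtracted readings, the fraction displaced is 1 − (antibody signal / isotype signal).

Also confirm that your antibody leaves the ELISA standard curves unchanged and that excess IGFBP-3 suppresses their signal.

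If IGF-II comes off well, a small pool becomes plausible. If it stays put, measure the complexes directly. Evidence for selective release is thin and comes from another protein, so let your own plate decide.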